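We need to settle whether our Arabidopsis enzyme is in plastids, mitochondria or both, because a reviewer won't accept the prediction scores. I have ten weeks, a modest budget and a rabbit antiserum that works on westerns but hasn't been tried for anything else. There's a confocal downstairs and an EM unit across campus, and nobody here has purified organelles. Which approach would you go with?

I'd use a GFP fusion on the confocal, backed by westerns of the native enzyme in enriched organelles. That uses your antiserum where it already works, and each method covers the other's weakness.

1. In weeks 1 to 3, sow plenty of plants and clone the full coding sequence with C-terminal GFP, leaving the targeting peptide free. Keep the native 5' UTR, since alternative starts can produce dual targeting. Check the antiserum against a knockout if available.
2. In weeks 3 to 5, express it in Arabidopsis protoplasts and image after 16 to 24 hours, scanning sequentially for GFP, chlorophyll and a mitochondrial mCherry marker. Favour dim cells.
3. In weeks 4 to 8, isolate chloroplasts from about 10 g of leaves on a 40/80% Percoll step gradient, and mitochondria from about 50 g of liquid-grown seedlings using a published Percoll protocol. Allow two practice runs, as mitochondria are harder.
4. Blot both fractions for your enzyme, RbcL and a mitochondrial matrix marker such as isocitrate dehydrogenase. Include dilution series, because claiming both locations requires more signal than contamination explains.

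That leaves two weeks for repeats. If the mitochondrial preparation is still poor by week 6, ask a plant mitochondria lab for purified material. I'd keep immunogold EM as the last resort, since antisera that work on westerns often fail on fixed sections.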